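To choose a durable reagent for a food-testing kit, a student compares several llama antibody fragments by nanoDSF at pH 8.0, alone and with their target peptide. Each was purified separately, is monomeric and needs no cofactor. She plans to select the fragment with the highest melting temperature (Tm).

Compare untreated and Chelex-treated samples before choosing.

**Why could the ranking mislead?** Even proteins without known metal sites can retain stray zinc through purification, which may raise Tm.

**How should she compare them?** She should treat protein, buffer and peptide separately with buffer-equilibrated Chelex chelating resin (50 mg/mL, one hour), remove it, recheck pH and concentration, and melt both sets in triplicate.

**What would implicate metal?** Tm(untreated) − Tm(treated) would clearly exceed scatter, EDTA would mimic the resin, and adding metal back would raise Tm. She should then rank the treated values.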